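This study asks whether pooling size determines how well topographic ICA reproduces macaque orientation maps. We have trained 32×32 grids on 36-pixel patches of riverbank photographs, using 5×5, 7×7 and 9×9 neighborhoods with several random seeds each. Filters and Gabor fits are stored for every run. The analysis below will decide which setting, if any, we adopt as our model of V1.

The primary outcome will be orientation clustering in visual space. Wider pooling may enlarge grid domains without supplying global retinotopy, leaving differently tuned clusters stacked over the same pixels. Grid maps will therefore serve only as illustrations.

For each run, we will reject fits whose mean absolute error exceeds 12.5% of filter range. Remaining units will be displayed at their fitted centers in cyclic orientation colors, unsmoothed.

Orientations will be partitioned into 4, 5 and 6 equal classes. With a class's M centers in B ≈ M equal bins, we will calculate D = Σ p log(pB), where p is each nonempty bin's proportion, and rank it against 10,000 uniform M-point simulations.

Typical values indicate no detectable domains, and the lowest 5% indicate excess evenness. Either counts against a setting. High values must also exceed a null that shuffles orientations over fixed centers. Sensitivity will be checked on synthetic domains matching our unit count and field, with realistic scatter.

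Only settings that pass will proceed to spacing and pinwheel measurements, and we expect that none may qualify.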